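To find out whether a protein grips sugars on a cell's surface, biologists compare normal hamster cells with mutants lacking those sugars. But sugar-producing cells, whose source is unknown, can take over the mutant culture. The two lines then bind alike, and the sugars seem irrelevant.

Yeast researchers meet a similar surprise when they shuffle chromosomes with the DNA cutter Cas9. Leave it on for days and most survivors no longer have its gene, probably because continued cutting kills. In each case, the cells that remain lack the very property they were chosen for.

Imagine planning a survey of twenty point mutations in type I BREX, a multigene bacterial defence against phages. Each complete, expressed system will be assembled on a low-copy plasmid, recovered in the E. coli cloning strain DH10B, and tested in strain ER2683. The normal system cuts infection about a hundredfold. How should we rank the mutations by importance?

Any ranking presumes that the bacteria grown along the way still hold what was built. At least one such system comes out of DH10B with extra, disabling mutations, probably because cells with a working defence fare badly, like yeast that keep cutting. Innocent changes could then tie with crucial ones at the top of the list.

The hamster culture can be rescued by isolating single cells, but DH10B may offer no good colony to find, so broken clones should prompt an early change of host. Put the assemblies directly into ER2683, which maintains this system, though it may not suit every defence. Sequence each plasmid in full. Then rank only the intact constructs by lost protection, using at least three biological replicates.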